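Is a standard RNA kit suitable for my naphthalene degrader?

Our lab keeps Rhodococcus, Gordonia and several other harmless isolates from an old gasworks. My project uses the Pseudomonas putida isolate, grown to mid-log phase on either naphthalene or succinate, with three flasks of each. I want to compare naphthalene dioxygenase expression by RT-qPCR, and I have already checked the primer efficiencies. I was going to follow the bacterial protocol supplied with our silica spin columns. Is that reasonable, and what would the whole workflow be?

The supplied protocol is the right choice. You would need to change it for the Rhodococcus and Gordonia in your collection. They have a waxy mycolic acid layer, can resist a brief digest, and seldom give intact RNA with steel beads, so they get 40 mg/mL lysozyme without detergent for an hour at 37 °C before the column. Your flasks contain Pseudomonas putida, a Gram-negative organism without that layer, and growth on naphthalene does not give it one. A long digest would gain you nothing.

Here is a typical workflow, though your kit's volumes take precedence.

1. Take about 0.5 mL from each flask, avoiding naphthalene crystals and staying within the column's cell limit.
2. Mix it immediately with a bacterial RNA stabilizing reagent as directed. Pellet the cells and discard the liquid.
3. Resuspend in 100 µL of TE buffer containing 1 mg/mL lysozyme, and leave for about five minutes at room temperature.
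4. Add the kit's lysis buffer, with reducing agent if specified, and vortex well.
5. Add the stated volume of ethanol, load the column, and centrifuge.
6. Perform the washes, spin the membrane dry, and elute in 30–50 µL of RNase-free water.
7. Digest residual DNA with DNase, then clean up the RNA or inactivate the enzyme.
8. Check yield and purity by absorbance, and run a little on a gel. You want two sharp ribosomal bands with little smearing.
9. Make cDNA from the same mass of each sample, preparing matching tubes without reverse transcriptase.
10. Amplify the dioxygenase target and two reference genes that hold steady on both substrates, including water blanks. Calculate expression on naphthalene relative to succinate using your measured efficiencies, with each flask as one biological replicate.

Store the remaining RNA at −80 °C in case you want to add targets later.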